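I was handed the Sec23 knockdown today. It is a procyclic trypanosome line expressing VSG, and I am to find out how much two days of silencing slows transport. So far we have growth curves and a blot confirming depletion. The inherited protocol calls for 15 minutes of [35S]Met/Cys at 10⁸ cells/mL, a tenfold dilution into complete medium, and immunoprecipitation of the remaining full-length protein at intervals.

Everything gets divided by my first band, so labeling must really be over when I take that sample. In some lines like this it runs on for up to half an hour, hiding early loss and making transport seem slow. That rests on only a few related lines, so I will test ours.

I will sample induced and uninduced cultures at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide, trying 10–100 µg/mL. Surface VSG is cleaved and shed, so I need to add the fragment in the medium to the full-length signal.

If that sum is flat without drug, the protocol stands. If it climbs, both cultures get the lowest dose that flattens it, already mixed into the nine volumes of warm chase medium. I will chill time zero immediately. Normalizing to the peak would be a poor substitute, because VSG is already leaving by then.

Then I will run three biological replicates for four hours, fit the remaining fraction to exp(−kt), and report ln(2)/k with a confidence interval. I should also compare late slopes with and without drug, in case blocking translation alters trafficking.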